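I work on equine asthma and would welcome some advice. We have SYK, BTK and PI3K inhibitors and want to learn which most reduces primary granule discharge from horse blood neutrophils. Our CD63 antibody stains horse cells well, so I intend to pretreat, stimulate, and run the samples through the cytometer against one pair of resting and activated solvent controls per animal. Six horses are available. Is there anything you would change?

Measure myeloperoxidase in the supernatants with an equine ELISA, and let that decide the winner. Other vesicles carry CD63 too, so one drug might halt discharge yet merely halve staining, while another lowers both equally. This rests on slim mouse evidence, so keep CD63 for comparison.

Pair every drug with its own resting tube, as kinase inhibition may reduce baseline staining. For each horse, subtract resting from activated values, express each drug's difference as a percentage of the solvent's, and subtract from 100. Average across horses, omitting treatments that kill cells.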